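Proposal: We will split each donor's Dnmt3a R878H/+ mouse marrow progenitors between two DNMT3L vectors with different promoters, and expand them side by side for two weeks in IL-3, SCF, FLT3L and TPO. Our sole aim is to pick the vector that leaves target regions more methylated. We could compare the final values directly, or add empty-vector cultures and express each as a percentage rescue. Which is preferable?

Review: These cells possess some of the activity that you are boosting, and in such designs part of the apparent response can arise without treatment. Bacteria given no iron carrier, for example, can grow well because a protein digest in their medium delivers iron anyway. R878H/+ progenitors likewise remethylate partway on their own, probably because cytokine culture supports high DNMT3A. I expect that to happen here.

It would mislead you if you were claiming how much methylation a vector had caused. You ask only which finishes higher, with donor, medium and duration shared. Converting to percentage rescue would subtract the same control from both values and divide both by the same remaining deficit, which cannot change their order within a donor.

Take the first option. Compare the final values, paired by donor, and keep the higher vector.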